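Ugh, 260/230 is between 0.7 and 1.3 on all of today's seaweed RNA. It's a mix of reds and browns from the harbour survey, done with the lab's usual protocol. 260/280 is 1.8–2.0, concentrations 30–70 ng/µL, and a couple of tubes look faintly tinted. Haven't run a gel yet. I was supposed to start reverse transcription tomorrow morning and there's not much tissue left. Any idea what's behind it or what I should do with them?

Most likely it's polysaccharide and polyphenol carryover, with the tint pointing to oxidised phenolics, especially in the browns. Guanidine could contribute if your protocol uses it, and dilute RNA exaggerates the low ratio. They're probably salvageable, so save your tissue.

Today, blank with your elution solution and reread a few, then run about 200 ng on a gel. Colour or viscosity suggests algal carryover, while clear, runny samples absorbing strongly near 230 nm suggest guanidine, which is often harmless.

If the rRNA bands are distinct, make tomorrow a pilot with a red, a brown and a tinted sample. Reverse transcribe each neat and diluted 1:5, include no-RT controls, and run a reference gene qPCR. A gap of about 2.3 cycles means you can carry on. A clearly smaller gap means inhibition, and dilution alone may fix it for abundant targets.

Otherwise, clean up half of one sample first. An RNA cleanup column with an extra wash removes salts, while an inhibitor removal column is better for tinted tubes. For polysaccharides, try 2.5 M LiCl overnight at −20 °C, a 30 minute cold spin at full speed and a 70% ethanol wash, though expect losses at your concentrations.

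Only re-extract samples that are degraded or still inhibited. For the phenolic-rich browns, use CTAB with 2% PVP and 2% fresh β-mercaptoethanol, then LiCl. For agar-producing reds such as Gracilaria or Gelidium, start with guanidine lysis and a silica column, which tends to lose less of their RNA. Other reds vary, so try both on a scrap first.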